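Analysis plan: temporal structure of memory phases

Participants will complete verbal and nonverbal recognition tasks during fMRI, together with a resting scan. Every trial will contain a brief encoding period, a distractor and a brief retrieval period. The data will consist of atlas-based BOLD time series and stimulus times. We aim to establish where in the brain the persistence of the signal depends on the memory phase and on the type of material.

All primary contrasts will be regional and will involve only segmented series. Whole-run exponents are unsuitable baselines because concatenating brief task epochs generally inflates the estimate to near that of segmented rest. Global means will be secondary, as they can mask local effects.

Ten-second epochs beginning at each phase's onset will be concatenated in trial order. Rest will be divided into equally sized epochs, shuffled and matched in total length. Each series will be demeaned, integrated and quadratically detrended in windows of size s. The root-mean-square residual, F(s), will be averaged across sessions by region and condition. H will be its log-log slope over small scales that are linear in all conditions. We will contrast phases, materials and segmented rest.

Pointwise shuffling should return H near 0.5. Because the inflation is unexplained and may depend on timing, we will quantify it and, as an exploratory control, refit intact runs over identical scales. H will be interpreted as a relative, short-scale measure that may include distractor activity.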